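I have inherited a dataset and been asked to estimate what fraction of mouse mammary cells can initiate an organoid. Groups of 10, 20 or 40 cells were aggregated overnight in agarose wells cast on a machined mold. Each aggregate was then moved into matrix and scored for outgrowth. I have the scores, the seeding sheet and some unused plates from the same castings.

Ordinarily I would fit outgrowth against cells seeded, but that counts cells that may never have reached the matrix. Unmolding can roughen agarose and strand cells for days, making initiating cells seem rarer. The shortfall might reach half, although that is too uncertain to use as a correction.

I will reseed several spare wells per casting, count actual delivery, and image rim to bottom at transfer time. Delivered cells minus those outside the aggregate will be my dose. Until then, the seeding sheet gives only upper bounds.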